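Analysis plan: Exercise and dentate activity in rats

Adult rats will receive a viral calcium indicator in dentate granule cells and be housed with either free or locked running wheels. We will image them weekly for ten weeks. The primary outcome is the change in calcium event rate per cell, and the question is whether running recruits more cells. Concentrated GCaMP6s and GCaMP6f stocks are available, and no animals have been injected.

We will use GCaMP6f despite its lower sensitivity. In mice, strong granule cell expression of GCaMP6s or jGCaMP8s can provoke generalized seizures, typically 6–8 weeks after injection, whereas GCaMP6f rarely does. Such hyperexcitability could be mistaken for recruitment.

Because transfer to rats is uncertain, a ten-week dilution pilot with implants and GFP controls will include 24–48 hours of weekly EEG, EMG and video. We will adopt the lowest dose yielding usable signals. Animals with seizures will be reported and analyzed separately, and groups will be compared at matched times after injection.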